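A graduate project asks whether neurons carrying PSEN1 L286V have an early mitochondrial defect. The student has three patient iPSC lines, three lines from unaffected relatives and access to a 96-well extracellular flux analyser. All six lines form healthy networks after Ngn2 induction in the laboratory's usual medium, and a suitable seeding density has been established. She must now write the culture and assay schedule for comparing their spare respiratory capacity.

Her most consequential choice is the supplement. The antioxidants in ordinary B-27 probably protect mutant neurons enough to hide their reduced reserve, so the primary comparison belongs in B-27 minus antioxidants. The schedule must also run long enough for a difference to develop.

1. Apply doxycycline for five days. To speed maturation, co-induce miR-9/9* and miR-124, avoiding constructs with Bcl-xL, which could also mask stress.

2. On day 5, remove doxycycline and transfer all six lines to Neurobasal Plus with 2% B-27 minus antioxidants. Include 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. The ascorbate means that some antioxidant remains.

3. Renew the medium every three days. Carry additional wells of each line in the same recipe made with complete B-27.

4. Test on days 12 and 20 in assay medium containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. A deficit can show by day 12 with the microRNAs, whereas Ngn2 alone may require the full 20 days.

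5. Record the baseline, then inject 1 µM oligomycin, FCCP titrated around 0.5 µM, and finally 0.5 µM rotenone and antimycin A.

6. Calculate spare capacity as (FCCP rate − final rate)/(last baseline rate − final rate).

7. Count nuclei and examine maturation markers, since selective death or delayed development could mimic a defect. Seek corroboration from the fraction of CellROX-positive neurons. Should controls deteriorate, shorten the antioxidant withdrawal by the same amount for every line.

Support for this procedure is still narrow, and experience elsewhere is mixed. A pilot in both media will show whether it holds for these lines and how large the effect is. A positive finding should be worded as a vulnerability that appears under reduced antioxidant support.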